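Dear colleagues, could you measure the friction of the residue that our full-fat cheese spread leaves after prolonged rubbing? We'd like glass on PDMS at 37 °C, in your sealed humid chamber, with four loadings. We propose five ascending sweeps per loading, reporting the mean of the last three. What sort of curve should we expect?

Thank you for the request. Drying is the common worry in long runs, but the humid chamber takes care of that.

You would be keeping only readings from material that the instrument has already worked, which misleads whenever the test changes a sample and the result is credited to the original. Sliding probably turns a spread's droplets into a lubricating fat film, so we describe intact products from first sweeps of fresh aliquots.

Your subject, however, is the rubbed residue. The early sweeps prepare exactly what you want measured.

Expect a low-speed peak that is probably lower and narrower than the unworked spread's, although we can't predict by how much. We'll run it as proposed, average sweeps three to five within each loading, and send the residue's mean curve with the standard deviation across your four loadings.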